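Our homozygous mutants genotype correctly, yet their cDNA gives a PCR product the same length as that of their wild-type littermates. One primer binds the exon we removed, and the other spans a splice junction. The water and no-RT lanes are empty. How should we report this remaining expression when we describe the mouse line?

Best answer: Identify the template before reporting any remaining expression, because your knockout may be complete. A spliced message that was once copied back into the genome, called a retrocopy, can carry both primer sites, junction included. Its RNA would pass all your controls.

Query the genome with your mature mRNA, look for hits lacking introns, and note where they differ from your gene. Then clone the mutant band and sequence several clones. Variants matching those loci identify retrocopy transcripts. Truly parental sequence points to contamination, misgenotyping or incomplete deletion.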